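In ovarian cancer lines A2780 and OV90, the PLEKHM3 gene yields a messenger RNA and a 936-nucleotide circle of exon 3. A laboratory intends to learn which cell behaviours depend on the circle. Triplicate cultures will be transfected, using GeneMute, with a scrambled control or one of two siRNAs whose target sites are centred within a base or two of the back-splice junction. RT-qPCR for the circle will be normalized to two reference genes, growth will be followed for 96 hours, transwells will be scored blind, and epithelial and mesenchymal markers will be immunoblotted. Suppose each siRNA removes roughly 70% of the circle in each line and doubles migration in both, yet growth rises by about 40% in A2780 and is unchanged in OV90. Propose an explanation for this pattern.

If I imagine this attribution proving wrong, my first suspect is loss of linear PLEKHM3, which the circle assay cannot see. However, each siRNA matches only about half its length at either end of the linear exon. That is too little for efficient cleavage, so substantial silencing is unlikely, and a linear-specific RT-qPCR would check it cheaply.

My second suspect is a shared off-target, because the two siRNAs overlap heavily and a scrambled control wouldn't reveal one. Still, shifting by even a base changes the seed, so matching effects in two lines favour the intended target. Could growth explain the migration? A 40% gain over 96 hours is too small to double a shorter transwell assay, and OV90 migrates more without growing faster.

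My preferred explanation is therefore that the circle restrains migration in both lines but limits growth only in A2780. Equal fractional knockdown argues against a delivery difference. OV90's growth may be set by other drivers, or its remaining 30% of circle may suffice to restrain growth while falling short for migration. Lower E-cadherin and higher mesenchymal markers would support an epithelial-to-mesenchymal shift as the migratory mechanism, and rescue with an siRNA-resistant circle would strengthen the attribution.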